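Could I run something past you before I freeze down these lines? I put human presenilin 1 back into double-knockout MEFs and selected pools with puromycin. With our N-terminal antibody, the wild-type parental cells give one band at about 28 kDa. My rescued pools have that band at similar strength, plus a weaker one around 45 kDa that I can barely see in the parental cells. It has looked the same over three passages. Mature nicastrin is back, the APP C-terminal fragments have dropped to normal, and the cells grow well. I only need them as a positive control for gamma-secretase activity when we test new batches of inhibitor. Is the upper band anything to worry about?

No, go ahead and freeze them. The 45 kDa band is almost certainly full-length presenilin 1, and the 28 kDa band is its normal N-terminal fragment. Presenilin is cleaved after assembling with nicastrin, APH-1 and PEN-2. Those partners are limiting, so extra presenilin remains uncleaved while the fragment levels off at about the parental amount.

Mature nicastrin and normal APP C-terminal fragment levels show that activity is restored, and a little holoprotein should not affect your inhibitor tests.

Bank plenty of early-passage vials and keep puromycin on the maintenance cultures, since pools can drift. Running a trusted inhibitor batch alongside each new one will keep any drift from looking like a change in potency.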